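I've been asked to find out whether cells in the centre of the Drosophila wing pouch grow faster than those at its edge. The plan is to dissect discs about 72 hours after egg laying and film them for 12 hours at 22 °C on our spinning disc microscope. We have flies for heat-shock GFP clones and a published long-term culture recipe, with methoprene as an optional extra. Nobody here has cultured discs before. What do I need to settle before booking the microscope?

The medium comes first, since a regional comparison means little unless the explants keep growing. Bench experience suggests that discs this young do better in long culture with adenosine deaminase (ADA), though how much better is unknown. So I won't simply copy the recipe. I'll add ADA (Roche 10102105001) at 8.3 ng/ml, which is 41.5 µl of a fresh 10 µg/ml dilution per 50 ml, and write down the lot and specific activity. Methoprene has brought no noticeable benefit at this age, so I'll skip it.

Twelve hours before dissection, I'll give a 4-minute heat shock at 37 °C to induce sparse cytosolic GFP clones. Each disc goes between a coverslip and a porous polycarbonate membrane, with spacers of about 50 µm, in 1 ml of medium. I'll take stacks with 1 µm steps every 10 minutes.

Outlining clone areas would be quicker, but disc proper cells are starting to become taller and narrower, so area could understate their growth. I'll segment in three dimensions, average three consecutive frames for each hourly volume, and calculate ln(V₂/V₁)/(t₂ − t₁). I'll plot central and peripheral rates hour by hour, because a single average could conceal a plateau. Good growth means doubling in roughly eight hours, or about 0.09 per hour.

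If either region levels off, I mustn't call that intrinsic straight away. On two days, I'll split sibling discs between ADA and vehicle in one medium batch and compare clone growth at 8–12 hours. If ADA does better, it stays, and if both groups grow well, it's optional. If both stall, I'll go through enzyme activity and dose, dissection damage, mounting, light exposure and base medium.

My first job is to order the enzyme, so that the very first movies are made with ADA and without methoprene.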